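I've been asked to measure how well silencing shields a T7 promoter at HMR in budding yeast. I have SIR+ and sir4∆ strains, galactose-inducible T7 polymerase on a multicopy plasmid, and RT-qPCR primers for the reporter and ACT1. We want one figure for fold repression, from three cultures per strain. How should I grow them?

Growing them in galactose throughout would be easiest, but then I'd be judging a triggered process long after its start. Whatever is held back at first has time to catch up, and the difference shrinks. Cycloheximide experiments have this trouble: blocking protein synthesis suppresses some transcripts early, yet they later recover, probably through stress signalling and lost feedback, and seem never to have needed new protein.

My laggard is the SIR+ reporter, so a late ratio would make strong protection look feeble. At HMR, repression is roughly 200-fold two hours after induction, but only two- to threefold with continuous galactose, possibly because the polymerase exploits brief openings over generations.

So I'll keep both strains off galactose, even on plates, and grow them in selective 2% raffinose to OD600 0.7. After an uninduced sample, I'll add galactose to 2% and freeze pellets at 0.5, 1, 2, 4 and 8 hours. I'll quote the two-hour ratio, with its time, provided that sir4∆ is then strong and SIR+ is still near baseline.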